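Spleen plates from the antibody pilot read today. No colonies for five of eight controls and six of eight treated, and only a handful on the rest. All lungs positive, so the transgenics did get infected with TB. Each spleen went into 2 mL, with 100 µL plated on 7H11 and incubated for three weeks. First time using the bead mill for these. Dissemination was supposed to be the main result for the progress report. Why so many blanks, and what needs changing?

Most likely the spleens were close to your detection limit. You plated 5% of each, so one colony represents 20 CFU per organ, and a spleen containing 20 CFU gives a blank plate about a third of the time. That would fit an early harvest. After low-dose aerosol, bacteria are only reaching the spleen at around two weeks, whereas by four weeks B6 mice usually carry 10,000 or more. A low infecting dose delays this, so check the day-one counts too.

If you harvested at four weeks or later, suspect the bead mill first, since fine lysis beads and long, hot runs kill mycobacteria. Normal lung counts from the same program would largely clear it. Otherwise, split a spiked spleen suspension, mill half and plate both. Use a few beads of about 3 mm in PBS with 0.05% Tween 80, with one or two 20 to 30 second bursts and cooling between, or return to your old homogenizer.

Slow growth or poor medium is less likely, especially if the lungs grew on time on the same batch. Still, bag the plates and reincubate them to six weeks, because stressed bacteria come up late. If you froze the leftover homogenate, plate all of it, accepting some loss from freezing.

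Next time, harvest at day 28, adding day 21 if you're looking for delayed spread. Homogenize in 1 mL and spread 200 µL on each of five plates, which samples nearly the whole organ, keeping back a little for tenfold dilutions so that heavy spleens remain countable.

For the report, give lung CFU and say that spleen cultures were positive in three of eight controls and two of eight treated mice at the three-week read, with blanks recorded as below 20 CFU. The pilot can't tell you whether the antibody affects dissemination, but it does justify the revised design.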